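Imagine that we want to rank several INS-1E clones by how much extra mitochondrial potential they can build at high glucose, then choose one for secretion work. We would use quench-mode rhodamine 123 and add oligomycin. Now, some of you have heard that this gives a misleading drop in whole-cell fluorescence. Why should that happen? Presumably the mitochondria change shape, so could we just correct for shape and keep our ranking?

The drop certainly happens, and we know where it comes from. The mitochondria get dimmer, although quenching was supposed to hold their brightness steady. Meanwhile the nucleus, our window on cytosolic dye, stays flat. Rank by the whole-cell drop and you risk picking the clone that dims most.

The reason is less settled. A structural change may strengthen quenching. Or some mitochondria may depolarize and hand their dye to others, where it is quenched. So you have no sound basis for a shape correction.

Fortunately, you can remove the false drop without knowing its cause. Image finely enough to see the organelles, and follow mitochondrial brightness on its own to watch the dimming. Make a maximum projection of the mitochondria across the recording, and find nuclear territory they never visit. Measure there, unfiltered and with background subtracted. Make sure the signal goes down with glucose and up with FCCP.

Then credit a clone with extra polarization only when nucleus and whole cell both fall beyond vehicle, and calibrate before ranking sizes. If every clone's nuclei stay flat, choose your clone on other grounds.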